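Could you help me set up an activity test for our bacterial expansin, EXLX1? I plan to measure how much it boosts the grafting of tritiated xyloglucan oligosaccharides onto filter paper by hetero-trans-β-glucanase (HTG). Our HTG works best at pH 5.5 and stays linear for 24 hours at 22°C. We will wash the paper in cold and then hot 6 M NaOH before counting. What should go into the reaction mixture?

Label that merely sticks to paper is the usual fear, but your alkali washes deal with that. Think instead about the fact that you will see one protein only through the work of another. In any such assay, the useful signal is the difference that the helper makes, and the conditions in which the enzyme runs fastest need not be those in which it responds most.

Here HTG supplies the counts and expansin supplies the difference. If you buffer at HTG's optimum, you could discard a perfectly good preparation, because stimulation is insignificant at pH 5.5. It is strongest at 4.5 and moderate at 6 and 6.8. Nobody knows why, and the evidence is limited, so confirm the pattern yourself.

Wet 20 mg of alkali-treated, washed paper with 20 µl of phosphate-buffered saline, with or without 600 ng of expansin. Add 10 µl containing HTG, 1 kBq of oligosaccharide, 0.45 M succinate and 0.1% bovine serum albumin (BSA). Always include the BSA, since without it any added protein might imitate expansin, whereas real stimulation survives a large excess.

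Run triplicates at final pH values of 4.5, 5.5, 6 and 6.8. Subtract inactive-HTG blanks, divide counts with expansin by counts without, and adopt the pH with the largest reproducible ratio and counts well above background. Expect that to be 4.5.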